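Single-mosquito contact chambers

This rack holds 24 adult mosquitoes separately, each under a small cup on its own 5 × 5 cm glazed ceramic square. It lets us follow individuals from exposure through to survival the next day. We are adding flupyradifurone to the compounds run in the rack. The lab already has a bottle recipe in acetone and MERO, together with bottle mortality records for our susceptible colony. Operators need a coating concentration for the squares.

Scaling the bottle recipe down by area is customary, but here it would badly underdose. That shortcut suits insecticides in plain acetone, whereas those needing MERO can lose about 10–200-fold in potency on glaze. Allow for flupyradifurone being near the upper end.

1. Choose the diluent first, trying 2000 ppm MERO, because changing the adjuvant later can shift the whole curve. Use MERO-only squares to confirm tolerance.
2. Expose susceptible adults to fivefold steps from 500 to about 0.006 mg/m², because a narrow series may miss the response. The concentration in mg/ml is the dose × 0.0025 m² ÷ the coating volume in ml.
3. Fill in the transition and repeat with fresh coatings, because kill can be erratic. Require a plateau near 100%.
4. Adopt twice the LC99.9 provisionally, then keep MERO, volume and timings constant so that the calibration holds.
5. Include susceptible adults and standard bottles with field samples, since weak delivery mimics resistance.

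The expected loss is poorly established, so rely on your own curve. Report resistance from standard assays.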